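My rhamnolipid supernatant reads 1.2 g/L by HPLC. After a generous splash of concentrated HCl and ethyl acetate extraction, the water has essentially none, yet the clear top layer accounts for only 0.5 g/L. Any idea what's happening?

My best bet is that you overshot the pH and the missing rhamnolipid is stuck at the interface or on the vessel walls. Too much acid promotes a layer between the liquids, probably protein, that traps product. The water can then be empty while much of the rhamnolipid never reaches the solvent, so extracting the water again won't help.

First check the balance in milligrams, using the actual layer volumes, since concentrations only compare directly if the volumes match. Then consider these causes, likeliest first:

1. It is trapped in precipitate. Collect any interfacial film or pellet, rinse the vessel with methanol, and disperse the solids in that rinse. Spin and run the liquid on the HPLC. If the product is there, pool it with your extract.

2. The acid has degraded it. This is slow in the cold, but much faster if you evaporate a wet, acidic extract with heat, which can cleave the rhamnolipid or form ethyl esters. Look for new peaks or changed congener ratios. That loss isn't practically recoverable, so next time wash the extract with brine, dry it over sodium sulfate and evaporate below 40 °C.

3. The HPLC readings aren't comparable. Injecting ethyl acetate onto a reversed-phase column can distort peaks, while medium components can inflate the supernatant reading, especially with low-wavelength UV. Dry an aliquot gently, redissolve it in the same solvent as your standards, and check the supernatant peaks against those standards.

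The methanol rinse is the quickest test, so do that before discarding anything. If it turns up little, take a known amount of standard in fresh medium through both your current procedure and a gentler one at pH 3. Loss only with the strong acid points to degradation, while good recovery in both makes the original 1.2 g/L suspect.

For the next batch, add 1 to 2 M HCl with stirring to a measured pH of 3, correcting any overshoot with NaOH before adding solvent. Extract three times with equal volumes, spinning to separate the layers and keeping the interface for re-extraction. The best pH may vary with strain and medium, so if a film forms, try aliquots at pH 2, 3, 4 and 5 and choose by the mass recovered in the solvent. If it persists, as it may in peptide-rich media, collect the acid precipitate, freeze-dry it and extract it with methanol.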